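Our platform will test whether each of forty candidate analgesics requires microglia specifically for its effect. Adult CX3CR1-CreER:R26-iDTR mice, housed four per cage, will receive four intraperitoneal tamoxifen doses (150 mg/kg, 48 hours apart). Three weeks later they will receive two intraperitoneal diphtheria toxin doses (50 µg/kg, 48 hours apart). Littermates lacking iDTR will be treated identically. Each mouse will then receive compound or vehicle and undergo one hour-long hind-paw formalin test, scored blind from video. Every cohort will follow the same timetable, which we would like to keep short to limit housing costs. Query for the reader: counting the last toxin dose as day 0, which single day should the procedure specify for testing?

The platform asks whether a drug needs microglia specifically, so it matters which other cells are missing on the test day. The three-week gap lets short-lived monocytes be replaced by cells without the toxin receptor. Long-lived CX3CR1-positive macrophages can keep it, including those in the dorsal root ganglia, which lie on the pain pathway. Testing straight after the toxin would probably catch both populations depleted. Is there a day when one has returned and the other has not?

The dosing schedule cannot tell us, and the answer is known only because such tissues have been counted. Ganglion macrophages tend to be low on day 2 and back to normal numbers by day 3, whereas spinal microglia remain scarce until at least day 4. Support for this timing is limited, and the new macrophages may not behave entirely normally. Still, an hour-long test fits the interval, and taking its first day keeps housing costs down.

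Specify day 3. Because recovery could run differently in your colony, stain lumbar cord, ganglia and paw skin collected after testing before attributing a lost drug effect to microglia.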